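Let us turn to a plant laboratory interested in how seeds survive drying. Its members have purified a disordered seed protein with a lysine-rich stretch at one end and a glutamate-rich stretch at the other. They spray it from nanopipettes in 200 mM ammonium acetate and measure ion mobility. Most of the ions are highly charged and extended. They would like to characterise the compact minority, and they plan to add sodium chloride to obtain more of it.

They should remove salt instead. Attraction between those stretches can close the chain, and dissolved ions screen it. The opened chain sprays with higher charge and stays extended, which outweighs any tightening by sodium adducts. Even volatile ammonium acetate contributes to ionic strength, half the sum of each ion's concentration times its charge squared. So start near 20 mM ammonium acetate, without sodium chloride. This rests on evidence from one protein, so check it by comparing buffers, summing area-normalised cross section distributions over all charge states, weighted by intensity.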